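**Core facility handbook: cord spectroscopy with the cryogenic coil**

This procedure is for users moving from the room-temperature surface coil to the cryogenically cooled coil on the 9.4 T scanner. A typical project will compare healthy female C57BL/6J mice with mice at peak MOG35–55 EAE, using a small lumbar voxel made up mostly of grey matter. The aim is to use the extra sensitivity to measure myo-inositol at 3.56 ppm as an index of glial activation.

1. **Build a basis set containing both glycine and myo-inositol, matched to your sequence.** Including glycine improves cord fits. A quieter coil reduces noise but does not remove the overlap between these compounds.

2. **Use an echo time of 14 ms for quantification.** Healthy cord yields both estimates there. An optional 30 ms scan still shows weakened glycine, but it is uninformative about a myo-inositol rise because that fit becomes unreliable.

3. **Fit 0.2 to 4.2 ppm initially, discarding estimates whose fit standard deviation exceeds 15%.** These are practical defaults with no proven edge over alternatives. The range takes in myo-inositol at 4.06 ppm, but do not infer stability from that weak signal, whose neighbour lactate apparently increases in EAE.

4. **List the discarded estimates for each group.** Plan for myo-inositol to fail in most EAE animals, and let your own counts show whether this coil helps. A few surviving values cannot establish that it is stable.

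5. **Repeat all fits without glycine.** Compare the residuals, and read the correlation between the two estimates in the full model. The software can match the peak well while apportioning it badly.

6. **Arrange a tissue assay if the individual changes matter.** It measures the compounds independently of their spectral overlap.

Why does this peak grow in EAE, if it cannot simply be read as gliosis? Glycine's singlet lies on top of the myo-inositol multiplet, and lumbar cord is rich in glycine. Fitted glycine is roughly 30% higher at peak disease, most likely because glycine dominates the peak and itself increases. Some of that gain could still be misassigned myo-inositol. Gliosis is present in EAE cord, but a larger peak does not prove it.

When glycine improves the fit and its estimates are reliable and separable in both groups, report the increase as probably glycine. In all other cases, including peak areas alone, report glycine plus myo-inositol.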